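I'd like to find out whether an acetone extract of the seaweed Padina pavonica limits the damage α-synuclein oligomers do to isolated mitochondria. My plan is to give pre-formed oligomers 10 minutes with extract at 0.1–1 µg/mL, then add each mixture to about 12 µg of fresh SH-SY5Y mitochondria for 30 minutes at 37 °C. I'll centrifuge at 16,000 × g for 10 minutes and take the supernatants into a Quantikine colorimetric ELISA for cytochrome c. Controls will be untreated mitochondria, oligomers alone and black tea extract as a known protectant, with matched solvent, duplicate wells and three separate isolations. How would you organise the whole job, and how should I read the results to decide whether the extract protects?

I would prepare one characterised oligomer batch and one extract stock, then run every condition on each fresh isolation. Keep the mitochondria cold in isotonic buffer, use them promptly, and record the extract concentration after mixing. Add two conditions to yours: extract alone at the top dose, to reveal any damage it causes, and detergent lysis, to define total cytochrome c. Use a small pilot to confirm that oligomers release clearly more than background and to find a dilution within the standard curve.

One concern is that extract reaches the ELISA, where seaweed polyphenols could bind cytochrome c or the antibodies and imitate protection. To do that, they would have to hide a substantial fraction of the signal. You have at most 1 µg/mL of crude material, only partly polyphenol, which meets mitochondrial protein first and is then diluted into assay diluent containing a large excess of carrier protein. Appreciable interference is therefore unlikely. Adding the top dose to a spare aliquot of oligomer-only supernatant would confirm this in two wells, without holding up the work.

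For each isolation, average the duplicates and calculate protection as the oligomer-only value minus the value with extract, divided by the oligomer-only value minus the untreated value. Compare conditions within each isolation, treating the three isolations as your replicates.

Your plan should answer the question as it stands. Conclude that the extract protects if release falls consistently towards the untreated level, ideally with dose, while black tea works and extract alone stays near baseline. If black tea works and the extract does not, there is no detectable protection at these doses. A positive result means less oligomer-induced outer membrane permeabilisation, although it will not tell you whether the extract acts on the oligomers or the membrane, since both are exposed.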